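The rim of a retina is thinly populated and easily trimmed away during dissection. Even a flawless count of the remainder then gives too few cells and too high a density.

Chemists can weaken their metabolite signals when they precipitate protein from serum, probably because some small molecules cling to it and leave with the pellet. Both preparations throw away something unlike what they keep.

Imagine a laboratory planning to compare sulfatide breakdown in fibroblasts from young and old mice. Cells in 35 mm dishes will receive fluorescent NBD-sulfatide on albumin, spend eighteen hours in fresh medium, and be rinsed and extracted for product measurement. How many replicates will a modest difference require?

That depends on what each replicate captures. Here the rim, or pellet, is the spent medium. Human fibroblasts release most of their fluorescent products into it. If mouse fibroblasts behave similarly, turnover will read low, and extra replicates will merely sharpen an estimate of the leftovers.

Run a pilot first. Being negatively charged, sulfatide can be delivered with a DNA transfection reagent: mix 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD per dish. Include albumin for comparison, since the three- to fourfold uptake advantage is known from only one astrocytoma line. Load for six hours, wash, and eighteen hours later analyse both cells and medium. If the products are mostly outside, calculate the sample size from the mouse-to-mouse variation in the medium.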